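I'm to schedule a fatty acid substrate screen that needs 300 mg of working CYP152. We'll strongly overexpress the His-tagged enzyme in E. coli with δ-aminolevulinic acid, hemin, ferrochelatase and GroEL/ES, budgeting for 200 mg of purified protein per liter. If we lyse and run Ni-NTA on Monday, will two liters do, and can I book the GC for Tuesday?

That budget counts protein, but the screen needs protein carrying its cofactor. An overproduced enzyme can be soluble and pure yet partly empty, however well the cells were fed, and a tag captures both forms.

Here the cofactor is heme. For unknown reasons, CYP152s can stay 45–60% apoprotein even with all these supplements. My 400 mg might contain only 200 mg of holoenzyme, and I'd run short.

Much of the empty protein can still bind heme after lysis. So on Monday I'll clarify the lysate, add 0.02 mg hemin per mg total protein, and leave it for 16 hours, preferably cold and dark. On Tuesday I'll centrifuge and purify. I expect about 75% occupancy and 1.5 times the holoenzyme, which makes two liters marginal. I'll grow three, measure heme per enzyme, and book the GC for Wednesday.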